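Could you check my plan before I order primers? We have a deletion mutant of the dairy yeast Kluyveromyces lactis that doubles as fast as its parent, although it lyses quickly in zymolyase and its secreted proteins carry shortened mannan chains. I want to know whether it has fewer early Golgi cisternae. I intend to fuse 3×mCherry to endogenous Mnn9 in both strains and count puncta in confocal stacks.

Choose a marker outside mannosylation, ideally a Golgi membrane protein already tagged in your mutant. Shortened mannan suggests that Mnn9's pathway is impaired, so tagging it may yield no strain despite normal growth. If Golgi recycling is faulty, Mnn9 can also be depleted, making intact cisternae seem absent. Anp1 and Vrg4 belong to the same pathway, so exclude them too. Confirm your replacement against Anp1 in the parent, then compare total and punctate fluorescence in both strains before counting. This caution rests on one Saccharomyces deletion, so transform both strains together to check tolerance.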